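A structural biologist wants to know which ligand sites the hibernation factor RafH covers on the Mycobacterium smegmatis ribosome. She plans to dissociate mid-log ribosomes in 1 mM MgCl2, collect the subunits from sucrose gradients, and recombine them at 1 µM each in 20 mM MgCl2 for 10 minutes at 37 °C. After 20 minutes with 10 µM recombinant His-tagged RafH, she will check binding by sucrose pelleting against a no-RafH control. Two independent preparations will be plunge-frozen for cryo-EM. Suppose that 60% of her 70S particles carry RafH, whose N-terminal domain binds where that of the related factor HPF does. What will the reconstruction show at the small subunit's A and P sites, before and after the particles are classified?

I first need to know what the 40% of particles without RafH contain, since the unclassified map averages them with the rest. Mid-log ribosomes start out carrying mRNA and tRNAs, and if those stayed, their density would overlap RafH and confuse the picture. But dissociation at 1 mM magnesium releases most of these ligands, the gradients separate them from the subunits, and none are added back. A little tRNA might survive, particularly at the large subunit's E site, but muddling the A and P sites would take occupancy of roughly tens of percent. That is unlikely from well-separated subunit peaks, so the comparison is essentially RafH against vacant ribosomes.

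I also wonder whether reassembled ribosomes adopt a different conformation from those that hibernate in cells. That error would not cancel between classes, because both share the same history. Head swivel and subunit rotation could certainly differ, and 20 mM magnesium may favour particular states. To change which sites are covered, though, the domain would have to move by something like a tRNA's width, roughly 20 Å. The HPF pocket is formed largely by conserved 16S rRNA, reassociated subunits are normally functional, and binding there is given. I would expect local adjustments that leave the footprint intact.

Before classification, I therefore expect recognisable RafH N-terminal density in the mRNA channel between the small subunit's head and body, spanning the A and P sites at roughly 60% of full strength, perhaps blurred by head motion. After classification, the bound class should show stronger, sharper RafH density, while the other should show largely empty A and P sites, possibly with a more mobile head. Neither should contain appreciable mRNA or tRNA there. She can identify the covered sites by superimposing a tRNA- and mRNA-bound structure, which should show RafH overlapping the message path and both anticodon stem-loops.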